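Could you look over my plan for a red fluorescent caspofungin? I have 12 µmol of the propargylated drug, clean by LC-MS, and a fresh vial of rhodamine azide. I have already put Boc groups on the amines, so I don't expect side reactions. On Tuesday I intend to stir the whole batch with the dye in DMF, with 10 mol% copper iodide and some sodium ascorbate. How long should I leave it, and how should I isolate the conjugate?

Add 2,2′-bipyridine from the outset, or you may get no conjugate at all. Boc masks the amines, but caspofungin's clustered hydroxyls and amides can probably still trap copper, and you would have ten peptides for every copper ion.

Dissolve your alkyne and 24 µmol of azide in 1.5 mL of DMF under argon. As starting guesses, add 2.4 µmol each of copper(I) iodide and bipyridine, premixed, and 4.8 µmol of sodium ascorbate. Run LC-MS after two hours at room temperature, and warm to 60°C if conversion is slow. You want a new peak that absorbs like rhodamine and has the combined mass of both partners.

Once you see it, purify on C18 with 10–90% acetonitrile in water containing 0.1% TFA. Deprotect for two hours at room temperature in concentrated hydrochloric acid and isopropanol (1:3), then repurify.

The evidence for this fix is slim, and some labs label this alkyne without trouble. Before committing the batch, try two tiny portions, one with bipyridine and one without.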